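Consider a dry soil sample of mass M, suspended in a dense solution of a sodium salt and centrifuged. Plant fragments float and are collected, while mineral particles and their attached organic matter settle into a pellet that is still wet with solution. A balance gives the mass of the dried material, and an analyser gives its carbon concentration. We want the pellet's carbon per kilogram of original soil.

Let the pellet contain carbon mass Q, soil solids m and salt s. Dried directly, it weighs m + s and has concentration c = Q/(m + s). Therefore c(m + s)/M = Q/M, whatever the amount of salt.

Washing removes s, but also mobilises carbon L from the sodium-saturated solids, giving (Q − L)/M. After three washes, L can be roughly a tenth of total soil carbon.

So dry the pellet unwashed and multiply concentration by salt-inclusive mass. The same holds for nitrogen. Both results assume the salt contributes neither element, so analyse the reagent first.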